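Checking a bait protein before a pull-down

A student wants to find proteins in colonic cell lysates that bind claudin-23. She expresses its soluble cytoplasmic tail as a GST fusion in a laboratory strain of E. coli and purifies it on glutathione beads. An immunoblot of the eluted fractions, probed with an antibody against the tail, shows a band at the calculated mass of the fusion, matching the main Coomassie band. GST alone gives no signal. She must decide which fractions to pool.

Predicted mass is a sound guide here. It can mislead with full-length claudins in epithelial cells, where assemblies formed in the membrane may survive SDS. Native claudin-23 can then run near 130 kDa instead of 32 kDa, and must be identified by knockdown on an uncut blot. This bait is only the soluble tail, made in bacteria, and lacks the transmembrane and extracellular regions through which claudins assemble. The student should accept the band at its calculated mass and pool the fractions richest in intact fusion protein.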